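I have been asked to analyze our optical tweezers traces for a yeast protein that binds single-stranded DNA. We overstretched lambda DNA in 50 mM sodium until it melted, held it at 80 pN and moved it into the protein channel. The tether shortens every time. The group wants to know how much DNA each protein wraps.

Before calling this wrapping, I must account for the peeled strand, which is probably still attached. If the protein couples it to the taut strand, each carries 40 pN and stretches less. I will fit bare single-strand extension per nucleotide, x(F), to an extensible freely jointed chain and calculate x(80) − x(40). That should give about 0.05 nm/nt without any compaction. A match favors coupling, and less could mean partial coupling. Then I will measure a true single strand at the same force, in the same buffer and at comparable occupancy. Any wrapping estimate must come from that tether.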